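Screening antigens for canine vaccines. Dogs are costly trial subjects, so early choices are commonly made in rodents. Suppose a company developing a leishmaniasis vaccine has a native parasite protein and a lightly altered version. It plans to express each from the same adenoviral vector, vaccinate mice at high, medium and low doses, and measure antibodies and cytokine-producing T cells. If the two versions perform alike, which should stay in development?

Both should stay, because the ranking of two antigens can depend on their delivery. A variant with no clear advantage in adenovirus-vaccinated mice, even at several doses, can raise more T cells and antibody than its parent as mRNA, and more antibody as adjuvanted protein. This behaviour is established for a point mutant of the HERV-K envelope in the Ad19a vector. For a parasite protein, read equal responses as an unfinished comparison.

Since T cells matter in leishmaniasis, mRNA is the suitable second format. About ten mice per version receive an intramuscular prime and boost, each of 1.5 µg in lipid nanoparticles, with the 100 µL volume shared between the hind legs. Antibodies are measured by ELISA. Spleen cells are incubated with peptide for 5 hours and scored for T cells making IFN-γ and TNF-α together. Smaller responses than with adenovirus are expected, so the informative contrast is altered mRNA against native mRNA.

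The company should run this twenty-mouse comparison before removing the altered protein from its list for dog trials.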